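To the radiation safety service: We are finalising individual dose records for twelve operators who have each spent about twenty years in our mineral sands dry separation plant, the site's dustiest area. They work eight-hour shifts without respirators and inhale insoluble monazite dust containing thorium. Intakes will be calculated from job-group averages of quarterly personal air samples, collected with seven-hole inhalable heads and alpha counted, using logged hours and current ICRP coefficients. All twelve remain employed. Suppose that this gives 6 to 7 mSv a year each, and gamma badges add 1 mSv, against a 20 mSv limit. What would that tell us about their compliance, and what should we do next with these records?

We would have a total of 7 to 8 mSv a year, which looks comfortable, but nearly all of it is inferred from air. With 1 mSv of gamma, the internal estimate would have to be low by about a factor of three to reach the limit. So we need to ask whether this method can exclude that for each person.

Some uncertainties are unlikely to consume the margin. Logged hours should be reasonably accurate, there is no respirator protection factor to overstate, and even doubling the badge dose changes little. Current coefficients are appropriate, provided we convert gross alpha activity correctly for the thorium chain. If the dust is coarser than the assumed size, we would tend to overestimate dose per becquerel inhaled.

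The intake itself is weaker. Quarterly samples cover very few shifts and can miss spills, cleaning and maintenance, which may dominate exposure. Seven-hole heads can undersample coarse dust, and alpha particles can be absorbed within the grains. A group average also erases lasting differences in tasks, habits and breathing rate. Twenty years of sampling reduces random error but leaves those biases intact, and together they could plausibly reach threefold for one operator.

We do have an independent check, because insoluble thorium accumulates in the lungs and all twelve are available. Urine would be hard to interpret against dietary thorium, and faeces mainly reflect recent intake. Exhaled thoron reflects the retained burden, which should be measurable after this much exposure. It has its own calibration uncertainty and cannot resolve individual years, but it can expose a large cumulative underestimate.

The figures would suggest compliance without establishing it individually. We should keep the records provisional, obtain calibrated thoron-in-breath measurements on all twelve after several days away from dust, and reconcile these with each work history before finalising doses. Substantial underestimation is a credible risk, although we have no evidence yet that anyone exceeded the limit.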